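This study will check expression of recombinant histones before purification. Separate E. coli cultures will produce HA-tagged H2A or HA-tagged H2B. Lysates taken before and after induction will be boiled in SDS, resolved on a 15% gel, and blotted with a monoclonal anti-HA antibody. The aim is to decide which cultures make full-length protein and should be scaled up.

The analysis will treat each band as a single tagged polypeptide. That reading can fail when an antibody's epitope is unknown and might require a partner, as with the nanobody chromatibody, which binds H2A–H2B but neither histone alone. Here the probe recognizes HA, a short linear epitope carried entirely on each recombinant chain. Dimer lanes and partner tests would therefore add nothing. We will load equal cell equivalents, include an untagged control, and compare bands with a size marker. Cultures showing an induced band of the expected size, absent from the control, will be scaled up.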